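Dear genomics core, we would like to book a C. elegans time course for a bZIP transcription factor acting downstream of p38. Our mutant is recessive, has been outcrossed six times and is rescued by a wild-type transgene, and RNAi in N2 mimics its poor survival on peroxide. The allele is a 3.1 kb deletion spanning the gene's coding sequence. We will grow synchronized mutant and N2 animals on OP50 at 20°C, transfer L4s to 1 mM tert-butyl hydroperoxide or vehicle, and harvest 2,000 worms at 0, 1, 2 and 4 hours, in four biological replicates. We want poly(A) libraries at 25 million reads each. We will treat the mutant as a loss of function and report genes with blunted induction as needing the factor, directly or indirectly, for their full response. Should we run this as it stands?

My first concern is whether this deletion reports on the factor alone. Removing the coding sequence makes it a convincing null, but 3.1 kb could also hold an intronic RNA gene or a neighbor's regulatory element, and six outcrosses can leave linked mutations. Yet the allele is recessive, the transgene rescues it, and RNAi reproduces the sensitivity in N2. Those tests tie the survival defect to this gene. They don't certify every transcript, but nothing suggests a second lesion that would justify sequencing another strain.

Next I wonder what else the exposure does. Live OP50 can consume peroxide and respond to it, but both genotypes receive the same food and dose. Transfer can itself stress worms, and L4 expression changes substantially over four hours as the molt approaches. The vehicle time course captures both effects within each genotype, so neither needs to be mistaken for induction.

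Could the mutant look blunted simply because it is dying? Its poor survival makes that worth considering, but 1 mM is modest compared with typical killing doses, and the one- and two-hour samples should help separate an early failure to induce from later decline. The claim also explicitly allows indirect dependence, so it doesn't require the factor to bind each gene.

Poly(A) selection will miss some noncoding RNAs, but it suits an mRNA response and removes most bacterial RNA. Pools of 2,000 worms, four replicates and 25 million reads are ample for substantial changes in induction.

I am confident the design supports the stated interpretation, so I would run it as it stands. In the analysis, I would define blunting by the interaction between genotype and treatment against time-matched vehicle, since a gene can reach significance in N2 and miss it in the mutant without truly responding differently.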